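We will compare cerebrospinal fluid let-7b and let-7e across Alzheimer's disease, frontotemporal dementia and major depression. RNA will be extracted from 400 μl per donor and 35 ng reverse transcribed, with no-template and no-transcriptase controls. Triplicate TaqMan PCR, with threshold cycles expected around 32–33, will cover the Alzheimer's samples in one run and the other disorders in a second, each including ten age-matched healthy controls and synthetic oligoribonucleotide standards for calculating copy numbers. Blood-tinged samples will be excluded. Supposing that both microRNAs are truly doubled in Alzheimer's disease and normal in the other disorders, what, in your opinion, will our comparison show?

The feature I would look at first is that diagnosis is tied to PCR run. A doubling is only about one cycle, so a run shift of that size could create or erase it in raw threshold cycles. However, each of your runs has its own standards and healthy controls. The standards absorb shifts in amplification and threshold setting, and any error in preparing them affects patients and controls in that run alike. To mislead you, the shift would have to act on patients differently from the controls beside them, and nothing here suggests that.

I also considered whether the targets are too scarce. Cycles of 32–33 typically correspond to roughly tens to a few hundred copies per reaction. At fifty copies, sampling noise is about 14% per well and about 8% across a triplicate, well below a twofold difference. Variation between donors will probably matter more, and your blanks and exclusion of bloody samples cover the main sources of false signal.

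Finally, loading 35 ng expresses the result per mass of RNA, which is hard to measure in cerebrospinal fluid. This would hide the increase if total RNA also roughly doubled in Alzheimer's disease, but your premise gives no reason to expect that. Recording the fraction of each eluate used will let you report copies per millilitre as well.

I expect your comparison to show both let-7b and let-7e about twofold higher in Alzheimer's disease, or roughly one cycle earlier than in the same-run controls, with frontotemporal dementia and depression close to their controls. Individual values will probably overlap. Compare the disorders as ratios to their own run's controls, and the separate runs should not distort that pattern.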